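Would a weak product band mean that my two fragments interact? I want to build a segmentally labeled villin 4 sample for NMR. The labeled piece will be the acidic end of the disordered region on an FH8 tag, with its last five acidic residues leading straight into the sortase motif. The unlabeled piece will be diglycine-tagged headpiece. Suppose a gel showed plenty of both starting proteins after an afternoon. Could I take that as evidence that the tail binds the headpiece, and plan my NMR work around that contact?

No, that gel would not establish a contact. This junction is slow even when the partner is plain triglycine and no headpiece is present, remaining unfinished at four hours. The acidity beside the motif is probably responsible. Although the tail is disordered, you cannot assume it would ligate quickly if only it were unbound.

Fix the junction before spending money on isotopes. Insert a single glycine between the last acidic residue and the motif. That version exceeds 90% conversion within four hours using SrtA7M and a 200-fold excess of triglycine at room temperature. It also ligates to diglycine-tagged headpiece without an excess of headpiece, though you shouldn't borrow the triglycine timing for that reaction.

Run unlabeled direct and one-glycine fusions side by side with headpiece at your planned concentration, and estimate conversion by SDS-PAGE at 30 minutes and four hours. Faster ligation with the insertion implicates the junction. If you need more speed, try two linker units of four glycines and a serine each. No gain even then points to the enzyme, partner or conditions.

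Label the shortest construct that supplies enough product, and test binding separately.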